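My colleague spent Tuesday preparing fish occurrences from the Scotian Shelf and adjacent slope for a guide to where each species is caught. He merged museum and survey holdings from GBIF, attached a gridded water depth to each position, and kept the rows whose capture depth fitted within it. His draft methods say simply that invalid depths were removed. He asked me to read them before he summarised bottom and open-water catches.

I asked him to restore the discarded rows and count them. In pooled shelf data, his rule can eliminate roughly half of everything with a depth. A fish caught on the bottom has no margin for error, so calling every failure invalid goes beyond the evidence.

His methods need two separate figures. One is the number excluded for claiming a depth beyond the shelf break, say 500 m, at a position on its shallow side. That is likely to be a fraction of a percent, and says nothing about errors within the shelf.

The other comes from the pixel comparison. Taking downward as positive, he should subtract grid depth from capture depth and set a tolerance from the stated depth accuracy. Differences within that tolerance indicate bottom catches, more negative ones indicate open water, and more positive ones should be flagged, stored and left out of the habitat summary.

Not everyone sees such heavy losses. I suggested that he check his own by provider, vary the tolerance, and trace what happens to the flatfish.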